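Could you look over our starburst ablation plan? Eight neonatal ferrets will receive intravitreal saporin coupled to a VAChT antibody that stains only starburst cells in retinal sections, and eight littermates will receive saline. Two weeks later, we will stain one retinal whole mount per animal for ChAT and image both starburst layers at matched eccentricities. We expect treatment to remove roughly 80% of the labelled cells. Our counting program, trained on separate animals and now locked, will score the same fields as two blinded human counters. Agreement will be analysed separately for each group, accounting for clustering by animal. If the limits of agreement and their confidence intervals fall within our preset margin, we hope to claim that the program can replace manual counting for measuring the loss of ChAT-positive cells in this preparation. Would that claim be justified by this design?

Your treated retinas are where the program is most likely to struggle. A counter that works on a regular mosaic of bright cells may mistake debris for somata or miss shrunken survivors. With only a fifth of the cells left, a few false detections per field would noticeably understate the loss. Thinning the mosaic also makes neighbouring cells easier to separate, so the program might undercount controls while overcounting treated fields, and those errors could cancel in a pooled analysis. But you are testing agreement separately in each group, on the actual lesioned tissue, so either bias would be measured against your margin.

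Could the agreement look more certain than it is? Fields from one retina share their staining and mounting, and you account for that clustering. Eight animals per group is not many, but requiring the confidence intervals to fit inside the margin means that imprecision will tend to make you fail the test. The program was trained on other animals and is locked, so it cannot have been tuned to these images. Your human counters may well guess the treatment from so large a loss, but guessing it does not tell them what number the program produced.

There is also the possibility that injured cells stop expressing ChAT without dying, or that survivors stain more strongly. That would matter if you were claiming to measure cell death. Your claim concerns ChAT-positive cells, and the program and the humans see the same staining in the same fields. For the same reason, a saline control is adequate here, since you are not trying to establish how selectively the toxin acts. Imaging both layers at matched eccentricities covers the main anatomical differences that could affect counting.

So yes, if the limits and their intervals fall within your margin in both groups, I would be confident in the claim. You have confined it to this preparation and tested it at both the normal and the depleted densities you need to measure. Go ahead with the design as it stands.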